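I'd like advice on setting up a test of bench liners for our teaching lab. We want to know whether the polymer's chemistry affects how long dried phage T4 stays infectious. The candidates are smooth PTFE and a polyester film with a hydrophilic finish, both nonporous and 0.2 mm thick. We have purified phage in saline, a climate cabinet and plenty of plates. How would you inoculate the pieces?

I'd start from the fact that liquid will settle into patches of quite different sizes on those two films. A pipette fixes how much arrives, but the receiving surface fixes how thickly it lies, and anything sensitive to that thickness will differ before chemistry comes into it.

PTFE will gather your phage into a compact spot, whereas the polyester will spread it out. On glass, compact deposits of virus outlast sparse ones considerably. I can't promise the same for T4 on plastics, but I'd suspect that ordinary drops would make PTFE look like a preservative.

Set the inoculum by infectious units per wetted area, and vary that on purpose. Equal doses and volumes on equal marked areas would be best, though saline will probably draw back on PTFE. If it does, measure 2 µL footprints on each cleaned film and make each concentration equal to your target density times the footprint, divided by the drop volume. Aim several logs above detection, and report the doses and drying times. Then add a series at one tenth the density on each film. If density matters in your system, that series should reach the detection limit markedly earlier.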